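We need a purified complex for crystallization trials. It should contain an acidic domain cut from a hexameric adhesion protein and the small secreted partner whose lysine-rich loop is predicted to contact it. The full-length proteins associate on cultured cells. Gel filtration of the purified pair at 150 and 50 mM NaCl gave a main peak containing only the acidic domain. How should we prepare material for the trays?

Occupancy equals P/(P + Kd), where P is the free partner concentration. Columns lower P, while salt screens charge attraction and raises Kd. Without the hexamer's avidity, even 10 mM NaCl may therefore separate the pair.

It follows that you should dialyze, mix and run in 20 mM HEPES, 5 mM NaCl, pH 7.2, provided both proteins stay soluble. Accept losing free basic partner to the resin, and pool shifted fractions containing both proteins. This threshold has limited support, and low salt encourages artifacts, so check by native mass spectrometry in 5 mM ammonium acetate before setting trays.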